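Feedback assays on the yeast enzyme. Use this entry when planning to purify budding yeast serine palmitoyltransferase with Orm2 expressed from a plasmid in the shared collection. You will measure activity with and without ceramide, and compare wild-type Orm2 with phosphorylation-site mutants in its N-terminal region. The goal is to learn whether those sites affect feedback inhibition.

1. Look for leftover cloning bases before the start codon, because coding-region checks miss them. In human ORMDL3, one such remnant apparently shortens the N-terminus and abolishes the purified complex's ceramide response, despite normal assembly. Treat this as a possibility in yeast.
2. Reclone without any leftovers, keeping the native second residue so that the junction doesn't alter the protein.
3. Compare both versions for inhibition, and on a gel resolving full-length from deliberately truncated Orm2, to see whether recloning helps.
4. Switch if a lower band disappears or regulation returns, and build new mutants without leftovers.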